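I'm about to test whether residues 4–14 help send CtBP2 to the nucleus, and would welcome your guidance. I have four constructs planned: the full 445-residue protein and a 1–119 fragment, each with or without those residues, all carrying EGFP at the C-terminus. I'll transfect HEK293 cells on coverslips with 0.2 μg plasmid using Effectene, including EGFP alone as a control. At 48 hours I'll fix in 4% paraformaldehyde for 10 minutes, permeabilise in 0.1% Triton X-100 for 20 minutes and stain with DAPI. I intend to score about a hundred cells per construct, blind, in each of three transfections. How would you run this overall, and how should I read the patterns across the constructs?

Your design rests on two matched comparisons, which helps with the obvious question of whether EGFP distorts localisation. It adds about 27 kDa, but it is identical within each pair, sits at the opposite end from residues 4–14 and has no strong targeting signal. To mislead you, it would have to mask that region or affect the deletion differently, and neither is likely. Size does matter between pairs: the fragment fusion is roughly 40 kDa and can diffuse through nuclear pores, whereas the full-length fusion, at roughly 75 kDa before dimerisation, will do so poorly. Losing targeting should therefore leave the fragment spread through both compartments.

A more relevant consideration is that full-length CtBP2 can enter with endogenous CtBP or other nuclear partners. That could soften the deletion's effect, but the fragment lacks the main dimerisation domain and gives you a less buffered test.

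I'd run it as planned. Check fusion sizes by anti-GFP blot, image with fixed, unsaturated settings, and compare healthy cells of similar low to moderate brightness. Use DAPI to define nuclei, and record background-corrected nuclear-to-cytoplasmic ratios alongside your scores. Your fixation and permeabilisation are suitable, and staining endogenous CtBP2 in untransfected cells would provide a handy reference.

I'd expect both intact constructs to be mainly nuclear, with deletion increasing cytoplasmic signal and the deleted fragment approaching EGFP alone. A shift in both pairs means residues 4–14 contribute to nuclear localisation, even if plenty remains nuclear. A shift only in the fragment suggests that the full protein has another route, while a shift only in the full protein suggests dependence on the rest of CtBP2. No shift in either means the residues are dispensable under these conditions. A positive result would answer your question, though separating import from nuclear retention would take a further experiment.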